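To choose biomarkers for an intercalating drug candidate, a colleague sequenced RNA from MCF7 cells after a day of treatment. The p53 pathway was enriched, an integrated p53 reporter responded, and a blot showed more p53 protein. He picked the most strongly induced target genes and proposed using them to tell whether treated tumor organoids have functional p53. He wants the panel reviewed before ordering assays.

This panel could score p53-deficient organoids as functional. Nucleosome-destabilizing intercalators can turn on a p53 reporter without p53, and at least one also turns on endogenous targets, so the enrichment and the reporter may share another cause. Protein can accumulate without driving either. The first step below matters most.

1. Measure the reporter and every proposed gene in matched wild-type and p53-knockout cells. Pool knockout clones and verify protein loss after treatment, because untreated cells contain little p53. Use dominant-negative p53 as an independent check.

2. Include bleomycin or etoposide, which damage DNA while sparing nucleosomes and should activate the reporter only in wild-type cells. Add CBL0137 or aclarubicin, which should activate it in both. Doxorubicin causes both kinds of damage and cannot separate them.

3. Use a fine dose series, since chromatin responses can rise and fall within roughly a threefold range. Check global transcription by ethynyl uridine incorporation.

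4. Normalize to cell number, then give treated/vehicle and treated minus vehicle for each genotype. Knockout can cut basal reporter activity by hundreds of times, so confirm that readings exceed background.

5. Keep genes whose induction disappears in the knockout. Those that still respond may be partly p53-dependent, but their rise cannot certify functional p53.

6. Where induction persists, look for histone loss from chromatin, movement of the histone chaperone FACT into the chromatin pellet, or loss of the micrococcal nuclease ladder. In parallel, run comet assays and measure γH2AX and p53 serine 15 phosphorylation, which should stay near baseline if only chromatin is damaged.

The evidence for this concern comes from a few compounds and human cell lines treated for about a day, and other laboratories' results are mixed. He should check it in his own models before ordering the panel.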